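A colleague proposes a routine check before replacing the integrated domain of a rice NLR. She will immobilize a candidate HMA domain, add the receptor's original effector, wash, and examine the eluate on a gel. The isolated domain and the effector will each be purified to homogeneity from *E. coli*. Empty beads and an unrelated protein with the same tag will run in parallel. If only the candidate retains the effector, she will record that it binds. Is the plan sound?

A pull-down band arises when prey is retained by something on the beads. With a whole NLR in leaf extract, that could be any receptor region or a bridging protein. Pikm-1, for example, brings down AVR-PikD even without its integrated domain, so such experiments need a domain-deleted receptor. Here, however, the only partners are a purified domain and a purified effector. No other receptor region or plant protein is present, and her controls cover sticking to beads or tag. She should proceed as written and read a candidate-specific band as binding.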